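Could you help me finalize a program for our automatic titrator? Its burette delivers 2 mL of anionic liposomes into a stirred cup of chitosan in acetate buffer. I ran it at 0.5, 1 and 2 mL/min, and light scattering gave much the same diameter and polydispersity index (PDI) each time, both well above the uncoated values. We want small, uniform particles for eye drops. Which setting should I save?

Hold off on saving any of them. Dividing volume by rate, your doses last 240, 120 and 60 seconds. All probably give the first vesicles time to turn positive and capture negative ones still leaving the burette, so the batches could match because they are similarly clumped.

Program 15 mL/min, which delivers the dose in eight seconds, with chitosan in excess and vigorous stirring. Make replicates at that setting, at 1 mL/min and with one quick shot from a hand pipette. Nearly simultaneous coating should leave the vesicles repelling each other.

Save whichever delivery reproducibly comes closest to the uncoated diameter and PDI, even if that means bypassing the burette. Speed is irrelevant only if the quick shot also gains nothing. The evidence comes from one Eudragit formulation, so your chitosan needs this check.

If clumping remains, stir harder, dilute the vesicles, and separately try both less and more chitosan. A shortage causes aggregation, but extra can broaden the distribution. Use zeta potential just to confirm adsorption, and look for clusters by electron microscopy.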